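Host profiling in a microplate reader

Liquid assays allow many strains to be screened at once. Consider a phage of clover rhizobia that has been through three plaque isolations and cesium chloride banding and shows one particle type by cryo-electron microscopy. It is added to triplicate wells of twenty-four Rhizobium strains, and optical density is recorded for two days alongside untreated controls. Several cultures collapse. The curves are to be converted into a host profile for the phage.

A falling curve reports the effect of everything in the inoculum, and replicate wells all receive the same contents. Those contents remain uncertain, because two look-alike phages with different genomes can remain together through triple plaque isolation and banding, and recur in single plaques. Few data exist on how commonly this occurs. Label the curves with the stock's name until it has been checked.

Sequence DNA from nuclease-treated particles of the actual inoculum at high depth. Assemble all clean reads de novo, then examine every viral contig and the leftover reads. A single genome accounting for essentially all viral reads justifies a single-phage profile, within the detection limit.

Where several genomes assemble, screen fresh single-plaque lysates with primers unique to each, and test uninfected host for a prophage. Propagate and resequence lysates positive for just one genome. If none separates, report co-occurring phages.

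Finally, confirm that titer rises in collapsing cultures. With a mixed inoculum, compare starting and final samples by genome-specific quantitative PCR, since neither turbidity nor plaque counts identify which member replicated.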